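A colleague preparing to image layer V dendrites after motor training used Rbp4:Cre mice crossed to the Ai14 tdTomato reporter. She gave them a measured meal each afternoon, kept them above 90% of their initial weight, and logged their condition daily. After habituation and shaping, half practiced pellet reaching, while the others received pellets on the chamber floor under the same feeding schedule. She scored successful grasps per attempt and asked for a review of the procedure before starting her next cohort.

The procedure is sound, and she can repeat it as written.

The question to ask with this driver is what Cre switches on, because it acts in the liver as well as the cortex. With an inherited activated MEK1 allele, the liver enlarges, and even modest daily rationing can lead to illness or death. Those animals need a fast of only 2-4 hours before a 5-minute session, and their sluggishness cannot be assumed to be neural. Other alleles that regulate growth deserve a liver check of their own.

Her cross switches on only tdTomato. Liver cells may fluoresce, but an inert reporter does not drive their growth, so she has no reason to change the feeding schedule or collect liver weights.

She should continue the daily weighing and health checks, keep session lengths consistent, and confirm that success rates rise in the trained group. Her comparison animals already share the diet, chamber and rewards. She can go on to measure the dendrites, blind to group, and interpret differences as effects of reach training.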